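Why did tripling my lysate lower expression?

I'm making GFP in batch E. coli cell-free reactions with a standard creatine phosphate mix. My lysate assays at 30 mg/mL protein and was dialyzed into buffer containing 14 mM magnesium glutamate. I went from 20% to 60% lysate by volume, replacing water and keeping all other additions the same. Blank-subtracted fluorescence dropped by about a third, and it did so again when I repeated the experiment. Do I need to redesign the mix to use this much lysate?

A quick diagnosis of "too much extract for the nucleotides" would have you adding NTPs to a reaction that they are likely to inhibit. That problem is real when final extract protein is well above the usual 10–20 mg/mL. At something like 80 mg/mL, doubling or tripling the NTPs can win back much of the lost yield.

Your stock is 30 mg/mL, though, so you went from 6 to 18 mg/mL. That is a normal working concentration. Keep your standard NTPs and do the routine magnesium titration, because the extra lysate also brought extra buffer.

1. Work out the carryover by multiplying the buffer's magnesium concentration by the lysate fraction. It was 14 × 0.20 = 2.8 mM and is now 14 × 0.60 = 8.4 mM. You added 5.6 mM without meaning to, which is enough to overshoot the optimum.
2. Prepare the mix with magnesium left out, so you can add it separately.
3. At 60% lysate, center a series on your old added magnesium minus 5.6 mM. Test that point and 2 and 4 mM on either side, skipping any values below zero. Include your current setting for comparison.
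4. Run triplicates with the same plasmid concentration, volume, temperature and incubation time. Put your original 20% reaction on the same plate.
5. Subtract no-DNA blanks made with the matching amount of lysate, and choose the peak. Widen the range if the highest reading is at an edge.
6. If the peak is still disappointing, calculate potassium carryover in the same way and titrate that too. Confirm the final recipe on another day.

Excess magnesium is the likeliest explanation, and this series will tell you whether it is right. Yield need not triple just because the lysate did, so compare the tuned reaction with your original before committing the extra material.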